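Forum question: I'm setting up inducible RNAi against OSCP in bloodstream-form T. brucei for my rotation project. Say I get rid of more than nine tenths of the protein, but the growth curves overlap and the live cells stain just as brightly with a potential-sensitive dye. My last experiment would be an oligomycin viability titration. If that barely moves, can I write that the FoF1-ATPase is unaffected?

Best answer: No, a real defect can look exactly like that. Growth and live-cell staining can survive that much OSCP loss, and the oligomycin IC50 only drops by about half. Spend your plates on carboxyatractyloside, which blocks the carrier supplying the enzyme with ATP. Its IC50 drops tenfold or more in such cells.

Induce for four days, then plate induced and uninduced cells at 500 per 200 µl well across 0.98 to 4000 µM, with drug-free wells for each. At 72 hours add 20 µl of 125 µg/ml resazurin, and read fluorescence a day later. Divide the uninduced IC50 by the induced one. Parental cells with and without inducer will show you the noise.

My bet is that these cells are sensitive to both drugs because they have so little capacity to spare. I couldn't tell you why one drug wins, since the carrier also falls by about half and either loss might be responsible. So blot for the carrier, and report ATPase loss once blue native blots show fewer monomers and dimers and more free F1.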